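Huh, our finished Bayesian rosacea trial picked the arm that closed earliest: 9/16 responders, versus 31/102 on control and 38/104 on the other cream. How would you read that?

I would read it as promising but unconfirmed. If arms closed by expected loss, this one may have closed because it already looked good enough. It could then still win, with no further patients to correct a lucky start.

The rates are 56%, against 30% on control and 37% on the other cream, but 9/16 has a 95% interval of roughly 33% to 77%. With flat priors, that arm has about a 98% chance of beating control and a little over 90% of beating the other cream, so the pick is understandable. Its advantage is probably overstated, though, because it is the best of three and just two fewer responders would make it 44%.

The thing to check is why it closed, which the interim log should show. If it closed for futility, look for late outcomes that changed the picture, or swapped arm labels or response coding. If it closed for tolerability, that may outweigh the response rate.

Also compare it with the controls recruited while it was open, since season and patient mix can shift rosacea responses. Your design's null simulations should show how often such a small arm wins by chance. Make sure they included the closure rule, since closing by expected loss can raise false positives even at a fixed total. If error is above target, report that, and use a larger first stage next time.

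If those checks hold up, report it as the prespecified selection, with its interval and a sceptical-prior analysis, and confirm it against control in a trial sized for a gain nearer 15 points than 26.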